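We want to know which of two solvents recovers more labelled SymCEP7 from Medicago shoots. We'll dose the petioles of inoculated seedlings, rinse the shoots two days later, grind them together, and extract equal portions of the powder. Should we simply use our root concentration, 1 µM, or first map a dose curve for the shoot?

You are carrying a dose over to a more direct route, which can expose the target to much more than was intended and change the biological response. With SymCEP7, the 1 µM that promotes nodulation through roots reduces and delays it on petioles, where 10 pM to 10 nM promotes. The shift probably comes from bypassing the root endodermis.

To mislead you, though, that response would have to differ between the things being compared. Your seedlings may well be headed for poorer nodulation, but both solvents receive the same powder, so whatever the peptide did to the plants is shared.

Go ahead with 1 µM. Mix the powder well, extract replicate portions with each solvent, and compare recovery per milligram of tissue.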